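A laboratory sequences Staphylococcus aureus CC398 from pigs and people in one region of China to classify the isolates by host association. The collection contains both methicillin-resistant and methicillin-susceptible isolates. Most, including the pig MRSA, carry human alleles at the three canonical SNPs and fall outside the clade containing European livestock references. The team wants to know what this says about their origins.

1. These human-typing pig isolates come from China. Why does that matter?

China has a distinct animal-adapted CC398 clade that includes pig MRSA and shares the human alleles. Both results exclude only the classic livestock lineage. Reading them as proof of human origin undercounts livestock association and can suggest recent human-to-pig transmission that never happened.

2. How should the team identify members of that clade?

It should rebuild the core-genome tree, masking recombination, with regional animal, worker and patient genomes beside international references. Susceptible isolates must stay in because they make up most of the clade. Members cluster with regional animal isolates on a supported branch and lack a complete immune evasion cluster (scn, chp, sak). Local farm markers, notably tet(L) rather than tet(M), strengthen the assignment, although no gene settles it alone.

3. What can be concluded if a patient's isolate falls inside that clade?

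It has livestock-associated ancestry despite its SNP result. Whether the patient encountered animals is a separate question, which requires an exposure history.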